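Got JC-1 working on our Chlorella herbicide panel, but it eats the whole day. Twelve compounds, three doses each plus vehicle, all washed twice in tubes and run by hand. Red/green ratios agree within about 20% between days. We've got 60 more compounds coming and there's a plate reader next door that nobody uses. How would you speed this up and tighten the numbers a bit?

I'd move everything to 96-well plates and that reader. Triplicates fit six compounds per plate with vehicle, CCCP (start at 20 µM) and blanks, so 60 compounds is ten plates.

Keep your current dye concentration, add it by multichannel, then spin and wash once in V-bottom plates. Transfer to black plates and read at about 485/530 nm and 535/590 nm with fixed gain, avoiding chlorophyll emission above 650 nm. Subtract unstained, treated cells, since herbicides can alter autofluorescence.

For tighter numbers, fix cell density, harvest time in the light cycle and staining time, and normalise to each plate's vehicle.

First rerun three known compounds against your tube results, including no-wash wells, and drop the wash if CCCP still separates cleanly. Confirm hits in tubes, because precipitated dye also reads red.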